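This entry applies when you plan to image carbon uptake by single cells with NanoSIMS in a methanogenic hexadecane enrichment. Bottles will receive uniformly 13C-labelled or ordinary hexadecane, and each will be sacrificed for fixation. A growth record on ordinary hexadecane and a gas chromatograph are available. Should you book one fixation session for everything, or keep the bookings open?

Methanogenic enrichments can begin degrading uniformly labelled hexadecane many weeks after the ordinary compound. The cause is unresolved. Because the delay arises in the bottle, it matters for imaging just as it does for DNA gradients.

1. Start labelled, unlabelled and substrate-free bottles from one culture, with at least three of each, so that they share an inoculum.
2. Add labelled spares and allow extra months, because some bottles may start late or stay inactive.
3. Measure methane in each bottle every one to two weeks. The existing record cannot tell you whether this culture will lag on this lot, or for how long.
4. Subtract the substrate-free values and compare the curves, so that background methane is not mistaken for alkane degradation.
5. Fix only active bottles, during each treatment's own exponential phase. Cells fixed before degradation starts may carry little label even though they would later grow on hexadecane.

Keep the bookings open, and combine them into one session only if the two curves overlap.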